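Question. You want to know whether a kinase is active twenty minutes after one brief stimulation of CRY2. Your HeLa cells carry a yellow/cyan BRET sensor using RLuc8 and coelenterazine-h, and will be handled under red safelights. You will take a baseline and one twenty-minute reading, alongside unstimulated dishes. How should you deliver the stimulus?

Model answer. Premature activation by room light is the usual worry, but CRY2 does not respond to red safelights.

A subtler concern is that the stimulus also strikes the reporter, and a disturbed reporter can pass for a biological response. Indeed, seconds of light near 440 nm suppress RLuc8/coelenterazine-h emission and raise the ratio, which is why early kinetics call for about 100 ms at 490 nm.

To mislead, however, the disturbance must persist until a reading is taken. It clears within about two minutes. Here the baseline precedes the light, and the only other reading comes some eighteen minutes after recovery. Stimulate in the ordinary way, near CRY2's 450 nm absorption peak, and compare the change in ratio with that in the unstimulated dishes.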